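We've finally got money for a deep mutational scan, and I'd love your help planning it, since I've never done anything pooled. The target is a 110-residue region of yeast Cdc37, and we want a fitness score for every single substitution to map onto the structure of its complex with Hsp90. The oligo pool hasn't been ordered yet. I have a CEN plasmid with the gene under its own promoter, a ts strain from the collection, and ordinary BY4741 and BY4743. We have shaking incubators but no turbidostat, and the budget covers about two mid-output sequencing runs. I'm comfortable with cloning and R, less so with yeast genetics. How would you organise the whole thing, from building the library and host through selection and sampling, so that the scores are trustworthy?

I'd use a plasmid shuffle in a cdc37 deletion, followed by serial batch competition. The ts protein could persist and outcompete weak Hsp90 binders, exaggerating their defects, or assist variants through mixed dimers, and heat changes the demand on Hsp90. Such bias varies between proteins and may be absent, so before using the ts strain for any scoring, compare a few interface mutants in both hosts at the same temperature.

1. Delete one CDC37 copy in BY4743, add CDC37 on a URA3 CEN plasmid, sporulate and dissect. Keep deletion haploids that die on 5-FOA. Buying the heterozygote saves a step.
2. Before ordering, pilot wild type, a stop and a known weak allele on a LEU2 CEN plasmid with the native promoter.
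3. Order three tiles of about 37 codons, so paired 150-base reads cover each twice. Include all 2,090 substitutions, ideally with two codons each, plus stops and synonymous controls. Prefer codons at least two bases from wild type, to distinguish variants from sequencing errors.
4. Clone each tile separately by Golden Gate, aiming for 100 colonies per oligo, and sequence to check evenness.
5. Do three independent yeast transformations per tile, each giving at least 100,000 colonies. Grow for two days selecting LEU2 with uracil present, so the covering plasmid can be lost.
6. Sample, then select in 1 g/l 5-FOA. Sample again and compete without leucine at 30, collecting at about 4, 8 and 12 generations. Keep OD600 below 1 and transfer at least ten million cells. Nulls vanish during the shuffle, so that first sample is essential.
7. Amplify with a plasmid-specific first PCR, avoiding the covering copy, using minimal cycles. Aim for 500 reads per oligo per sample, with staggered primers and PhiX. Sequence one replicate first, including a wild-type plasmid to measure errors.
8. Score with DiMSum or Enrich2, scaling each tile between stops and synonymous controls over the shuffle, and using later slopes to resolve mild defects. Check replicate agreement and retest about 15 variants individually.

When mapping, separate buried from exposed residues and blot key interface hits, since unfolding also lowers fitness.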